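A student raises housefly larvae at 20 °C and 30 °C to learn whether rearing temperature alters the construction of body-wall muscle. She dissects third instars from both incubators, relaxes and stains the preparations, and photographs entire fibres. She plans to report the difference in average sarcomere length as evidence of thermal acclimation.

Question 1: What else could produce a difference?

Answer: Temperature affects body size, and in Drosophila larger larvae have longer sarcomeres, even within one instar.

Question 2: How should she compare the groups?

Answer: She should use one identified muscle, predefine a fibre-length interval common to both groups, and compare larval averages within it. Evidence across labs is uneven, so she should first plot sarcomere against fibre length in houseflies.

Question 3: What else deserves recording?

Answer: Shape and movement do. Drosophila's Tubby marker shortens sarcomeres, whereas reduced contraction can lengthen them.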